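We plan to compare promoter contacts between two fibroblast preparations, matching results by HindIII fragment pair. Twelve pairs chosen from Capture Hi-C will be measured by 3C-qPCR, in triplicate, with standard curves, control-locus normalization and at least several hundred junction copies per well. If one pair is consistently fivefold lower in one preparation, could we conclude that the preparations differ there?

Comparing single fragment pairs can mislead when a peak's position is estimated from a handful of molecules. Capture Hi-C replicates may call one loop on different fragments, so that it seems to disappear. Labs' findings are mixed, and people comparing such call lists should check for it.

That problem needs sparse counts and a caller free to choose the fragment. Your primers fix the junction, and at several hundred copies, sampling error is only several percent, nowhere near fivefold.

So yes, you could conclude that this junction's relative abundance differs between the two preparations. Compare each pair directly with its counterpart, as planned, and report the normalized ratios with their uncertainty.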